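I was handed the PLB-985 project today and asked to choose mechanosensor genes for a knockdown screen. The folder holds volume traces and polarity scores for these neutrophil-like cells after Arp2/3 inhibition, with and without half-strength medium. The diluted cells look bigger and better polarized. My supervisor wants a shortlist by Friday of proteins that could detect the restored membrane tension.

My shortlist depends on tension having recovered, and neither size nor rescued polarity establishes that. Twice the volume takes only about 60% more surface, which folds could probably supply without tightening. My default is therefore that these slack cells stayed slack.

The literature is divided, so I need our own tether forces, paired within cells across dilution, plus a mock exchange. I'll confirm sensitivity by comparing untreated and inhibited cells. If the confidence interval excludes a meaningful increase, I'll widen the list to curvature and osmotic sensors and test whether confinement also rescues polarity.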